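A microscopist would naturally assume that a probe which binds receptors from outside the cell measures receptors on the surface. In living worms, however, a secreted fluorescent antibody fragment stays attached as the receptor is taken in. Probe accumulated inside probably supplies much of the brightness, so that surface abundance is overstated.

Whenever a marker has time to move, where it acts or shines need not be where it started.

**Worked case**

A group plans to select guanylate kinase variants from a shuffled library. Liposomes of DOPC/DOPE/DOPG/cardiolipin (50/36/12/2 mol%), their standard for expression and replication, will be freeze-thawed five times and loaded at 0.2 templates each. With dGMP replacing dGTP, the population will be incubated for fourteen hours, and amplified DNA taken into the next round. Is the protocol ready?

As fluorescence stands for surface receptor, nucleotide available for replication stands for a resident active kinase. Both readings assume that the marker stays put. In this membrane, inactive templates amplify substantially beside producers, so poor variants will persist and enrichment will disappoint. The routes differ, however. The worm's probe is carried by the cell's uptake machinery, while the nucleotide probably leaks through the bilayer despite its charge. The remedy therefore lies in the lipids.

A membrane proven for expression still needs testing for cross-feeding, even at low template loading. Start with 30 mol% cholesterol: per 10 mg, use 4.13 mg DOPC, 2.81 mg DOPE, 1.00 mg DOPG, 0.32 mg cardiolipin and 1.74 mg cholesterol. The optimum is unknown, and suppression is partial.

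Encapsulate active and inactive templates separately in each formulation. Incubate replicates alone and mixed 1:1 after the last thaw, with DNase outside, and measure each template by qPCR. Greater inactive amplification in the mixture indicates cross-feeding. Proceed with the formulation giving the best enrichment and sufficient active DNA.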